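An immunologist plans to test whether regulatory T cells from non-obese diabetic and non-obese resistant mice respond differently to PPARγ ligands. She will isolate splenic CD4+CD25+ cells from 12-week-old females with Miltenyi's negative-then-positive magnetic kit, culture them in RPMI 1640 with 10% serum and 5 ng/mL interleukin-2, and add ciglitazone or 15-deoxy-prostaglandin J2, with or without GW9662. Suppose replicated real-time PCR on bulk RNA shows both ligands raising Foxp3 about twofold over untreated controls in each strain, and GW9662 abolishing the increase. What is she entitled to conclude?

My first question is whose RNA she is measuring. CD25 also marks activated conventional T cells, and 12-week-old NOD females have ongoing autoimmunity. Still, this kind of two-step selection from spleen usually gives roughly 80 to 90% Foxp3-positive cells. For the remainder to double the total signal, they would have to express several times as much Foxp3 per cell as true regulatory cells, which is implausible without deliberate stimulation. Selective survival could double it only if regulatory cells fell to half or less of the control culture, and interleukin-2 favours their survival. A Foxp3 stain would document this, but I don't expect contamination to explain the result.

I also wonder about specificity, since 15-deoxy-prostaglandin J2 is an electrophile that affects NF-κB, and ciglitazone has other actions too. But two chemically unrelated agonists give the same response, and GW9662 removes both. An alternative explanation needs a shared off-target effect that the antagonist also blocks, or an independent, offsetting suppression by GW9662. Both seem less likely than action through the receptor, and an antagonist-only well would check the latter.

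So I think she can conclude that both ligands raise Foxp3 mRNA about twofold in these regulatory T cell preparations, most likely through PPARγ, with no detectable difference in response between the strains at the doses and time tested. Similar fold changes do not establish equal baseline expression or equal sensitivity at other doses, and she has not yet shown more Foxp3 protein or stronger suppression.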